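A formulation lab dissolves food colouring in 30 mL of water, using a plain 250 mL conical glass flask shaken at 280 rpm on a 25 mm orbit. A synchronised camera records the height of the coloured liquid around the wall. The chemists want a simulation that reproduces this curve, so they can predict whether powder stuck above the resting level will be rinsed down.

The curve arises because shaking at n revolutions per second on orbit diameter d₀ supplies a rotating acceleration of (2πn)²d₀/2. Liquid chases this force around the flask, continually crossing between base and cone. The recorded heights therefore reflect flow over smooth glass, which the model must reproduce.

Take a corner of radius r, centred at height r and radius R − r, where R is the widest inner radius. After turning through θ from the floor, the wall has height r(1 − cos θ) and radius R − r + r sin θ. A cone leaning inward by α shares its slope only when θ = 90° + α. Substitution places the join at height r(1 + sin α) and radius R − r(1 − cos α). Build it there.

Stopping at 90° leaves a slope jump of α. Static reasoning sees only a submillimetre offset, but the moving liquid can lose up to roughly 15 mm along crest and tail, and gain a false shoulder. Contact angle and surface tension matter little by comparison. Flow disturbance is the probable mechanism, and the size at your settings is uncertain, so check both shapes against the camera curve.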